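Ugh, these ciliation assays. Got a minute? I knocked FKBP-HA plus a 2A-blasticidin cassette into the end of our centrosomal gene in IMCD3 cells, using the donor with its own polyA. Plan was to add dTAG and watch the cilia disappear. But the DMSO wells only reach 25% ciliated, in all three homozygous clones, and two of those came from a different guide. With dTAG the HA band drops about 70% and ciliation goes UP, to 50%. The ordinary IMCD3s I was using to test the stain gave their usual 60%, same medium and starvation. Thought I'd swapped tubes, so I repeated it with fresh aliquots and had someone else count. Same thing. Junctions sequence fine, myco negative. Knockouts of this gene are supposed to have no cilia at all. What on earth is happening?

My best bet is that your knock-in overexpresses the protein, and the excess suppresses ciliation. The donor's polyA replaces the native 3' UTR, which may normally keep expression low. Removing 70% would then bring the protein back towards normal, with plenty left to build cilia. That fits both guides giving the same result, and the knockout having no cilia. An HA blot would hide this because it has no parental band for comparison.

Next most likely is that the fusion itself interferes at the centrosome, so degrading some relieves the block. The culprit could be the tag or incomplete 2A skipping that leaves the resistance protein attached. A direct effect of dTAG is less likely, and treating parental cells with dTAG and DMSO will check that.

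The quickest test is to blot parental cells beside the clones, with and without dTAG, using an antibody against the native protein. Severalfold excess that falls towards parental levels supports overexpression. Normal starting levels point to the fusion, and a band about 15 kDa too large suggests failed skipping. Without an antibody, use qPCR on upstream exons, though normal RNA won't exclude increased translation.

Alongside that, titrate dTAG from about 1 nM to 1 µM, starting 24 hours before starvation and keeping it on throughout. Try both dTAG-13 and dTAGV-1, since they recruit different ligases. If dosage is the explanation, ciliation should rise and then collapse, provided depletion goes deep enough. Stain HA with a centrosome marker too, because that pool can survive while the total falls.

If it's overexpression, rebuild without the polyA so that the native UTR is used, ideally dropping blasticidin too, since selection can favour high expressers. If the fusion is at fault, remove the 2A cassette or move the tag to the N terminus. Check that new clones ciliate near 60% before adding dTAG. Should depletion still stall at 70%, try AID2, or inducible CRISPRi if you don't need speed.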